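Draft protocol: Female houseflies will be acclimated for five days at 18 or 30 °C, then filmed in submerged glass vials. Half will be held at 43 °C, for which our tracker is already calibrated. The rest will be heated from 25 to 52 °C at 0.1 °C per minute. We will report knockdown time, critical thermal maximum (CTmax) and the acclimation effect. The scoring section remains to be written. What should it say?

Comments: Two different assays share one instrument, and only one has a calibration. Whenever an endpoint is the last signal above a cutoff, two errors compete. Overlooked signals shorten the record, while even one false signal can lengthen it. Knowing the winner in one setting doesn't tell you the winner in another.

At 43 °C, missed twitches may make knockdown much too early, tempting you to call CTmax conservative too. With that calibration, though, it is more likely to be too high, probably because warming water produces artifacts after coma. Twenty minutes' delay would add 2 °C, and shared artifacts could hide the acclimation effect. This pattern rests on one rig, so there is no standard correction. Determine the bias for each assay:

1. Record dead flies from 25 to 52 °C, see whether noise rises, and derive a ramp threshold.
2. Sum activity in 15-second bins, subtract the appropriate threshold, and zero any negatives.
3. Plot activity against measured temperature, and inspect footage for endpoints well beyond the collapse.
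4. Manually score some flies from both acclimation groups in both assays.
5. Test for method effects and method-by-acclimation interactions, and report automated minus manual values separately for knockdown and CTmax.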